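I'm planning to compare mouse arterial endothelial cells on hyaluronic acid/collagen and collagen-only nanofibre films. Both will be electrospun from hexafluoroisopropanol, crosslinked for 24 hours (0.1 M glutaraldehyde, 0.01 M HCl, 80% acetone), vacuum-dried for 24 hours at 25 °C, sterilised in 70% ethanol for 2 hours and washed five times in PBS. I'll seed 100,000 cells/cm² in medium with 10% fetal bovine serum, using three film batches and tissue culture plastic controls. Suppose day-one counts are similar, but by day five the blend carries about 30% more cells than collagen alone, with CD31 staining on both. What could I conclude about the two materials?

A cell count reflects how many cells attached, divided and stayed on the film. Similar day-one counts make unequal attachment an unlikely explanation, so the difference arises from later division, survival or retention. CD31 indicates that the cells remain endothelial, though it does not measure their function.

Residual toxicity could give the same signal if the collagen-only film harmed cells more. Hexafluoroisopropanol and acetone are volatile and water-miscible, and little should survive the crosslinking bath, vacuum drying, ethanol and five washes from a thin film. Those steps also remove free glutaraldehyde. Bound aldehyde can remain without a quench, and collagen offers more amines to carry it, but both films contain collagen and receive identical treatment, and serum proteins help to cap reactive groups. To explain the result, the residue would have to cost one film nearly a quarter of its cells while leaving the first day's count unaffected. That is possible but unlikely if both carry well-spread cells. Appreciable toxicity would more probably appear as rounding and poor counts against plastic from the outset.

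Seeding density also bears on the reading, because 100,000 cells/cm² is near confluence for many endothelial cultures. Contact inhibition would tend to hide a growth advantage, and the final count may partly reflect packing or retention. This limits claims about division rate without undermining the measured difference.

If the blend offered no benefit, both films should level off at similar densities, with no consistent ordering across the three batches.

A reproducible 30% excess therefore supports the conclusion that both materials carry CD31-positive endothelial cells with similar initial attachment, and that the blend supports a larger population by day five. It is the better substrate for endothelial cell number under these conditions. The advantage belongs to the blend as fabricated, including its fibre structure and hydration, and attributing it specifically to faster division would need a measure such as EdU incorporation.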